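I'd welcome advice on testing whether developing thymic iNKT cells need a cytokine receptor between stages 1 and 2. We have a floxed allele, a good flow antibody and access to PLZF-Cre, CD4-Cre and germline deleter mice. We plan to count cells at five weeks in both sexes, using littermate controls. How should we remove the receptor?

You need a removal to reach nearly every cell before an early event. Methods that work well overall can miss one age group, whose contribution is then misjudged. In developing cortex, for instance, small tracer injections miss the earliest-born neurons, and classifying them by their lack of label can invert the apparent birth order.

Your vulnerable group is the youngest iNKT cells. If they pass stage 1 still carrying receptor, you could discard a real requirement.

PLZF-Cre can act too late despite its early promoter. With Il2rb it leaves normal populations, unlike germline deletion, probably because excision is delayed and partial and protein remains. Your receptor may differ, so pilot before choosing. Genotype sorted stages 0 to 3, and compare receptor staining with stage-matched controls after subtracting background. Adopt PLZF-Cre only if most cells have lost the protein by stage 1. Otherwise, validate CD4-Cre in the same way, remembering that it also affects regulatory T cells, and include germline-null animals with either driver.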